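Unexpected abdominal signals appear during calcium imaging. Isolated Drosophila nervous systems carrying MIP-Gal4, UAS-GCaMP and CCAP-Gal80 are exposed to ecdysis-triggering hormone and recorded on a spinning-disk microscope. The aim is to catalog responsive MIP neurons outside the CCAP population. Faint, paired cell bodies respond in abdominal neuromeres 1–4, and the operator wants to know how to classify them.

These may be CCAP neurons. Despite its name, CCAP-Gal80 does not fully repress MIP-Gal4 at this location, so GCaMP can still be made. Substitute Pburs-Gal80 or Burs-Gal80, which use genes expressed in the same cells and repress this driver better there. That ranking comes from larval staining, so fix preparations at your imaging stage and label CCAP and GFP. The CCAP cells in these segments should lose GFP while other MIP cells keep it. Expect signal in the CCAP/MIP neurons of neuromeres 8–9, which lack bursicon, and exclude them by staining.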